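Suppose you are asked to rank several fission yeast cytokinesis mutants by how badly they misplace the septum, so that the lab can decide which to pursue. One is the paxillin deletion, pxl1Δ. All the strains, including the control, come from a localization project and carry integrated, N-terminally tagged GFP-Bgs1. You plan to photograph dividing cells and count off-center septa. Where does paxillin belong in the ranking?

You cannot place it yet. GFP-Bgs1 partially suppresses ring sliding and septation defects in pxl1Δ, and tagging the control does not cancel that rescue. Stain strains with untagged Bgs1 using Calcofluor White, and count septa more than 10% of cell length off center. Expect about a third in pxl1Δ and essentially none in wild type.

From tagged cells, you could safely write, "This GFP-Bgs1 measurement likely understates the defect." Writing "Paxillin contributes little" would go too far, as would claiming that the tag stabilizes Bgs1. Base your ranking on the untagged strains.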